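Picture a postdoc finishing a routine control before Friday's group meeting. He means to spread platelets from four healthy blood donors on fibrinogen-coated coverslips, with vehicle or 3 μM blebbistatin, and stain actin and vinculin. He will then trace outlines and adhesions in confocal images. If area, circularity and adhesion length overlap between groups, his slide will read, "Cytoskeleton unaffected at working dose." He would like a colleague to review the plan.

That slide would call a loosened cytoskeleton unaffected. At this dose, human platelets on fibrinogen have less actin intensity per bundle width, dimmer myosin IIA clusters and larger vinculin nanoclusters with fewer localizations each. Their adhesions stay nearly the same length, and their confocal appearance gives nothing away until the dose exceeds about 16 μM. Tracing more cells would leave him measuring the wrong features.

His donors and treatments are suitable, but the imaging needs to change. He should add a myosin IIA stain and label both groups together so that signals are comparable. In τSTED images with 20 nm pixels, he should take perpendicular profiles through actin bundles and divide cumulative intensity by width. He should also threshold myosin clusters and record their median intensity. For vinculin he needs STORM, followed by DBSCAN within adhesions, starting from a 17 nm radius and 15 points, to obtain cluster area and localization density.

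Friday's slide should claim only that morphology is preserved, and he should book the super-resolution comparison before writing anything about cytoskeletal integrity.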